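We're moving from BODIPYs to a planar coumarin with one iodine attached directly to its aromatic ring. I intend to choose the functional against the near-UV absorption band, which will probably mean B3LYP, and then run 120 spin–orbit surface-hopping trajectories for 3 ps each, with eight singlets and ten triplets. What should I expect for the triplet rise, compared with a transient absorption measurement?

Your calibration samples a single type of electronic motion, and the simulation relies on several. Excitations that shift charge between poorly overlapping orbitals come out too cheap when a functional has little exact exchange, and a good fit to a local excitation won't reveal it.

In core-iodinated BODIPY, this affects precisely the states that supply strong spin–orbit coupling to the otherwise weakly coupled ππ* states. They are excitations from iodine's lone pair, and B3LYP has them over 1 eV too low. Your iodine is attached in the same way, so I suspect excess mixing and a rise that is too early. That is only a suspicion. The effect on timing is unmeasured even in BODIPY, and your carbonyl may offer another route.

To find out whether the states are misplaced, extend your benchmark to them. Ask ADC(2) for about ten singlets and ten triplets, and keep going until the iodine nπ* and C–I σ* states turn up. The former should appear as nearly degenerate singlet–triplet pairs, with an orbital overlap Λ below 0.3. Compare their energies and couplings under B3LYP, M06-2X and BHLYP. Drop any functional that puts either set much too low, however good its spectrum, and run with every strongly coupled state included.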